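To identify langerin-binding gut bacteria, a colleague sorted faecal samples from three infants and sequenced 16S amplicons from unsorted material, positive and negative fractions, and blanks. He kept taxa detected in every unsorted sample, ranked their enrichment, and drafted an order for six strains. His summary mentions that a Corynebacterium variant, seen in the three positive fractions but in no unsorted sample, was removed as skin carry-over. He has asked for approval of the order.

Zero reads in an unsorted sample mean only that an organism was below detection, and a sorter can concentrate rare binding cells until they become visible. It also collects cells that bind regardless of how they entered the tube. Skin carry-over could therefore be a true langerin binder, and the order should be widened.

Keep the present ranking, and start a second list for variants that recur only after positive sorting. Give these no score, because the denominator would have to be invented. Lower their priority if they are similarly abundant in the blanks or in negative fractions of equal cell number, since reagent DNA can recur too.

If the Corynebacterium survives that check, order each species matching its sequence. Assay these beside the original six, titrating langerin through the sorting concentration, with unstained and detection-antibody-only tubes. Accept binding only if 20 µg/mL mannan and 10 mM EGTA each reduce it.

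How often such candidates pass is not established. A pass would demonstrate binding, while residence in these infants would need separate support, such as targeted qPCR on the stored faeces.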